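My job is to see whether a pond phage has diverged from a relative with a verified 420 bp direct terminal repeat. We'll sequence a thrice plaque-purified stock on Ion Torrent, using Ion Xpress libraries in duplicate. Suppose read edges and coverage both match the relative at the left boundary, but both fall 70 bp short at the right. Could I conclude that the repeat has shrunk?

A mixed stock is the usual fear, but three rounds of plaque purification make that unlikely.

I'm more bothered that a single fault could produce both signs. When two tests are open to the same false answer, the second adds little. In flies, RNA interference and somatic CRISPR can both give sick adults although inherited nulls are healthy, possibly because both rely on a symptom that almost any damage produces.

Similarly, an inward peak and an inward step would follow either from a shorter repeat or from a library short of terminal DNA. I could mistake sample preparation for evolution.

These libraries can in fact place one terminus about 75 bp too far in, reproducibly, while getting the other right. The evidence is limited and the cause unknown, but that would swallow my whole difference. So I could claim only approximate ends and a repeat probably at least 350 bp long.

Before claiming shrinkage, I'll run Sanger reactions off both ends of virion DNA, priming outward from within the repeat, 150–250 bp from each candidate. I'll take the base before the untemplated A, where the signal halves, and compare the recalculated length with 420 bp.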